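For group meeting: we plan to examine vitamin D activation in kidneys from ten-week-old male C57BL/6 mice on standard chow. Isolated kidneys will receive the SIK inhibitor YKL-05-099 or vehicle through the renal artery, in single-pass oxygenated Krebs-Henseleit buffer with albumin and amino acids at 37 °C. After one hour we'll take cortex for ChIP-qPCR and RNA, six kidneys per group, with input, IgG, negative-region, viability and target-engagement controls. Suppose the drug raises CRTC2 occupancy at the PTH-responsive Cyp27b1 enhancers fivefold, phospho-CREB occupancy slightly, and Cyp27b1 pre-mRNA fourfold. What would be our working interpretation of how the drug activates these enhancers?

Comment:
We would naturally connect these numbers through CRTC2. SIKs phosphorylate it and keep it bound to 14-3-3 proteins in the cytoplasm, so inhibiting them should let it enter the nucleus and join CREB. But could the drug be working through PTH, which recruits the same coactivator? In a mouse, a drug-induced change in calcium or parathyroid secretion could give us that picture, though results differ between labs on whether the drug raises PTH. Our kidneys meet the drug only after isolation, however, and single-pass buffer brings no hormones. Washout of residual PTH and FGF23 happens equally with vehicle.

The preparation itself deserves a thought, since buffer without red cells carries limited oxygen, and energy stress can alter CRTC2 phosphorylation. The most vulnerable tissue is the outer medulla, though, and we are sampling cortex after just an hour, with viability controls and matched perfusion. Stress shared by both groups would hardly create a fivefold difference between them.

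Could the drug instead raise cAMP within the tubule, or act on another kinase upstream of CREB? YKL-05-099 is not perfectly selective, and one time point could miss an early phosphorylation peak. Still, CRTC2 binds CREB's leucine zipper region independently of Ser133 phosphorylation, so confirmed SIK engagement explains the pattern without a second target. CRTC2 can also stabilize CREB on DNA, which would account for the slight phospho-CREB gain. SIK inhibition releases class IIa HDACs too, but their movement would not readily explain CRTC2 arriving at these enhancers. And because we measure pre-mRNA, stabilization of the mature message cannot explain the fourfold rise.

Our working interpretation would be that the drug acts directly in the kidney, relieving SIK restraint so that CRTC2 joins CREB largely already at the enhancers and drives Cyp27b1 transcription, with little need for additional CREB phosphorylation. Occupancy does not establish that CRTC2 is required, but we can be fairly confident in this as a working model, and we would run the experiment as designed.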